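A slice of mouse brain can stay blank under two different antibodies while containing the very protein they recognize, a long proline-arginine repeat. Denatured extracts reveal it. Possibly the protein takes a shape that antibodies miss. Since both stains need enough accessible target, the second blank adds little to the first.

Or consider finding the end of a bacteriophage genome by Ion Torrent sequencing. Read edges pile up just where coverage steps down, and yet both landmarks can lie inside the true end. Nobody knows why the tip is missed, but both come from one library. In each example, checks with a common dependency go wrong together.

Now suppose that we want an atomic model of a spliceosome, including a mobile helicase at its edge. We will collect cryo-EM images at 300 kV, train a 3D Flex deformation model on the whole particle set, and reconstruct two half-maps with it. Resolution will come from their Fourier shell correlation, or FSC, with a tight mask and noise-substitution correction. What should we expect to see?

Ask what both halves depend on. The stains had their target, the landmarks their library, and our maps have one learned description of motion. It may imprint the same noise on each, and correlation can't tell matching noise from structure. We could see a textbook curve and believe too much of the detail, because a tight mask hides anything amiss in the solvent. Noise substitution only corrects for correlation caused by masking.

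Unlike the sequencers, we need no new bench experiment. Take the mask off, and compare the curve, right out to Nyquist, with that of a conventional focused refinement. Sometimes both stay near zero after falling. But if only the 3D Flex curve levels off above zero or climbs again, it has probably overfitted background noise. Then use that map solely for mobile parts resolved well short of the onset. With an onset near 4 Å and a helicase at 6 Å, say, filter to 7 Å and fit a known structure. Refine the full model against the focused map, keeping reference restraints.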